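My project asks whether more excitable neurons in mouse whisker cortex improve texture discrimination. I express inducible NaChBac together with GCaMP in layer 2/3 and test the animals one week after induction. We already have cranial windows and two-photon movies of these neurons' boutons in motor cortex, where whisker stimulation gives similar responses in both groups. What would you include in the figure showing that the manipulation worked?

The usual approach is to show bouton responses, since terminals seem closest to output, but calcium entry there can become uncoupled from firing. Over several days of channel expression, axons and dendrites can regain ordinary calcium responses although the cell hardly spikes. The evidence comes from NaChBac in fly Kenyon cells, and the channel does excite some other cell types, so your figure must show which happened in cortex.

Make the main panel a plot of spike rate versus injected current, obtained one week after induction. Record in vivo from the somata of about ten expressing neurons and ten neurons in identically treated mice without NaChBac. In whole-cell current clamp near −60 mV, start with one-second steps from −40 to +100 pA in increments of 10 pA. Pyramidal cells will probably need more, so continue until controls fire reliably. Review the traces yourself and count only sharp action potentials. Report plateaus lasting over 100 ms as their own category.

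Beside that, show peak rate and input resistance. Similar resistance between groups makes leak an unlikely explanation for lost spikes.

Next, demonstrate functional channels. In voltage clamp, step from −100 mV to a series of potentials reaching +30 mV. Smooth with a 50 ms moving median, subtract the final 100 ms current, and measure the inward peak within the opening 100 ms. Present this with and without leaky recordings, which can mask it.

Finally, image whisker responses in the cell bodies, averaging ΔF/F across all somata with no response criterion. This supports the recordings and is your fallback if they prove impossible.

Extra spikes at matched current mean the manipulation worked. A deficit means suppression, even with large plateaus and normal boutons. In that case, validate a replacement before linking texture performance to increased excitability.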